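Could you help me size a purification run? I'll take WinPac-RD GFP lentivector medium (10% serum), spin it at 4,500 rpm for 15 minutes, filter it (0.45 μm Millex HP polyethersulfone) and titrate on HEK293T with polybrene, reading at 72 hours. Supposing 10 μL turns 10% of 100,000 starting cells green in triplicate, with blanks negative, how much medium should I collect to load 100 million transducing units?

Ten percent of 100,000 starting cells is 10,000 transduced cells. From 10 μL, that gives 1 million transducing units per mL. At 10% positive, few cells receive more than one vector, and the Poisson correction raises the estimate only to about 1.05 million per mL. The starting cell count is the right one to use, since integrated GFP passes to daughter cells.

Could clarification cost you vector? A 15-minute spin at that speed will barely sediment particles roughly 100 nm across, and 0.45 μm polyethersulfone binds little, particularly with serum present. More decisively, you titrate after both steps, so any loss is already included in your figure. It applies to the bulk medium clarified the same way.

Dividing 100 million units by 1 million per mL gives 100 mL. Allowing a little for liquid left over the pellet, filter hold-up and assay samples, collect about 110 mL and load 100 mL of the clarified medium.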